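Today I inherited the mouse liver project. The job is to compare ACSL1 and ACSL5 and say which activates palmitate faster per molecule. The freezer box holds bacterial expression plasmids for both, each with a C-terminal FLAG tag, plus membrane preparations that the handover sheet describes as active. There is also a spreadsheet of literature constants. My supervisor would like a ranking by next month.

I could run these tomorrow, but "active" tells me little. Human ACSL6 can stay easily measurable with a C-terminal tag while running some tenfold below its N-tagged form. If my two enzymes suffer unequally, using the same tag won't cancel the error, and the ranking could flip.

So I'll clone first. Each full-length protein gets His6 and a short linker at the front, with nothing after its last native residue. I don't know that FLAG harms either enzyme, and other labs' findings conflict, so I need to check directly. I'll express the old, new and untagged versions separately, plus empty vector.

For each enzyme, I'll quantify all versions with one antibody against the protein, counting monomers and dimers. Calibrated standards will make ACSL1 and ACSL5 amounts comparable. I'll use 0.1 mM Triton X-100, titrate ATP over 1–20 mM, stay below 20% conversion, and fit background-subtracted rates per enzyme. If versions disagree, the untagged proteins decide the ranking.

That spreadsheet also needs a column for tag position. I won't treat C-tagged entries as native benchmarks.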